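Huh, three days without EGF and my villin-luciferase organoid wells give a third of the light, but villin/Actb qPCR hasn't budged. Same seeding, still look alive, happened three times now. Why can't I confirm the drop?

Most likely you have fewer cells per well, each making about as much villin as before. EGF withdrawal slows proliferation, so organoids can look healthy yet end up with a third of the control's mass after three days. Your light is measured per well, whereas villin/Actb is roughly per cell, so both results can be right.

You may already have the evidence. Look at total RNA yields from the three experiments, assuming you harvested equal numbers of wells. About a third as much RNA without EGF would largely settle it. Raw Actb Cts only help if you loaded equal volumes rather than equal RNA amounts, in which case expect them about 1.6 cycles later. Any photos should also show smaller organoids with fewer buds.

Next time, read luciferase at withdrawal and on day three, and normalize to DNA from the same lysate or matched wells, using PicoGreen or similar. CellTiter-Glo 3D on parallel wells also works, though ATP per cell can shift with growth state. Avoid total protein, because Matrigel swamps it. If light per unit DNA is equal between conditions, it's a growth effect and there is no villin drop to confirm.

If the light is still down per cell, run qPCR for luciferase itself, with a no-RT control and a second reference such as Tbp or Hprt. Lower luciferase mRNA with steady villin means the reporter is behaving differently from the endogenous gene, as a promoter fragment or its insertion site can. Unchanged luciferase mRNA points to reduced translation or, in live reads, ATP or luciferin access, and a lysate assay removes those last two. If villin falls against the new reference, Actb was falling with it.

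To test EGF's effect on villin with less interference from growth, grow all wells in complete medium to the same size, then withdraw it for just 24 hours and compare each well with its own starting signal.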